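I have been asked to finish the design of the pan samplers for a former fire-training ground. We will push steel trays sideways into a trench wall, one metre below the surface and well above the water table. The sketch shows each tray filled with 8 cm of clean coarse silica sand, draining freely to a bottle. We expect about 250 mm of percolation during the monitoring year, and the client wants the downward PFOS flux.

That fill will drain, and its air-water interfaces will store PFOS. At roughly 65 mm of drainage per centimetre, 8 cm needs about 520 mm before breakthrough, or two years' percolation. My bottles could look reassuring while the trays accumulate the flux. I want the delay below about 25 mm, so I will try fine stainless mesh on a perforated plate directly against the soil. The estimate could be off severalfold and the mesh is unproven, so I will compare PFOS and bromide breakthrough at realistic unsaturated flow. Any fill we keep gets extracted afterwards, pore water included.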